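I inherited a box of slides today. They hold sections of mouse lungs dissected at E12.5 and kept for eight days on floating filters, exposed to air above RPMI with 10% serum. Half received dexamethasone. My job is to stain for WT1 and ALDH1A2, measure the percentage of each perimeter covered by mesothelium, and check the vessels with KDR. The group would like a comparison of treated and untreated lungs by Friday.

Before I trace anything, I need to know whether an untreated explant has a traceable outline. Both mesothelial markers can be expressed unfaithfully after this long in culture. Merging the channels won't rescue me, and I can't assume that the surface facing the air is spared. A low percentage could simply reflect altered expression.

My first run will therefore contain several independent untreated day-eight lungs, plus uncultured E14.5 sections to show that the staining works. If only the E14.5 tissue has a proper outline, I'll write "mesothelium not assessable" and calculate no coverage. I won't blame the dissection or claim that the cells have gone.

KDR has the same weakness, so I'll try EMCN for vessels. ACTA2, TAGLN and POSTN tend to keep their patterns and could give us muscle and matrix readouts. None of this is extensively documented, which is another reason to check each stain myself.

Finally, I'll ask a colleague to apply my criteria to controls blind. Anything that makes those look abnormal gets rewritten or dropped before I compare the groups.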